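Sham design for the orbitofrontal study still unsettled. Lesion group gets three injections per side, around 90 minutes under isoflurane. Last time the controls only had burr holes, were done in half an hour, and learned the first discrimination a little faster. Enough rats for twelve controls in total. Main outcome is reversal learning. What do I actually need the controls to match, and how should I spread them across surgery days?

Use all twelve as one full sham group, matched for everything except the toxin. Last time's difference could have come from anaesthesia, needle damage or the lesion itself.

1. Match the 90 minutes of isoflurane, warming, fluids, analgesia and recovery time.
2. Open the dura and infuse vehicle at all six sites with the same volumes and timings. If tracks themselves damage much orbitofrontal cortex, stop the needle just above it and omit the infusion.
3. Include shams every surgery day in proportion to lesions, such as two a day over six days, balancing surgeon and morning or afternoon slots. Allocate randomly and mix groups within cages.

Test blind, and train every rat to the same criterion before reversal. Report acquisition separately so you can judge whether any deficit is specific to reversal.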